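To sort cancer cell lines by sensitivity to an inhibitor of the enzyme MTAP, pharmacologists treat them and count survivors. Six days suffices for a quick responder. Other lines seem untouched then, yet prove highly sensitive by day twelve, possibly because they initially compensate by making extra enzyme.

Neuroscientists meet something similar when suppressing the protein DPP6 in cultured mouse neurons. Record after a week and the electrical effect can seem negligible, whereas at two weeks it is clear, probably because the cells have matured. In both fields, an effect still on its way gets recorded as absent.

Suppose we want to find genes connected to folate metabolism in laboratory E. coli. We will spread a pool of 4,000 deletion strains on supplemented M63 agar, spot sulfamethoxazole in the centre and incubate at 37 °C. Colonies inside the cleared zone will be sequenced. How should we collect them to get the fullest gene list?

Here too, someone must decide when nothing means no, and a convenient signal, such as the finished lawn, comes from the fastest performers. Anything slower then resembles a failure. The lawn, barely exposed to drug, corresponds to the quick cell line. Resistant mutants inside the zone remain partly inhibited and lag like the late responders, so early picking would drop real folate connections from the list.

Although 48 hours serves for other antibiotic classes, sulfonamides such as this one need about a week. Photograph at two days, treating an empty zone as inconclusive, and pick on day seven. Keep parent-only plates equally long to reveal background growth. Sequence up to about 48 colonies per plate, and list a gene only when at least two separate colonies carry its deletion.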